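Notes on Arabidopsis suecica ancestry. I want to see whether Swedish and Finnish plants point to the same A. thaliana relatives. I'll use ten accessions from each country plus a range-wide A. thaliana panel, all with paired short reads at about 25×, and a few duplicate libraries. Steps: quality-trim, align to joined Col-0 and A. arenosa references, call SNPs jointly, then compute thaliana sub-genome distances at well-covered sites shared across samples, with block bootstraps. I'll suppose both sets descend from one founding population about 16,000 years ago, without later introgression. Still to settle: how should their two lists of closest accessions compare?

Your distances will mainly reflect which A. thaliana haplotypes the founders carried. Later private mutations add roughly the same distance to every panel accession, while drift among founder haplotypes changes individual regions but largely averages out across the genome.

Reference bias could also produce agreement by pulling both sets towards Col-0-like accessions. However, thaliana haplotypes typically differ by only about one base per read, which aligners readily tolerate. At 25× and shared, well-covered sites, the residual bias might swap near-ties but is unlikely to change the closest population. Arenosa reads could also mismap, but the joined reference and much greater between-species divergence keep that small.

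If the two countries really had distinct thaliana sources, you would see each favouring different accessions consistently across blocks, beyond the discrepancies between duplicate libraries. Neither mapping effect should be strong enough to hide that.

With one founding population and no introgression, expect essentially the same closest accessions for Sweden and Finland, with highly correlated distances and some reshuffling among near-ties within bootstrap uncertainty. Neither set should favour its own local A. thaliana. Your plan is sound, and the shared top group will represent the founders' closest sampled living relatives.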